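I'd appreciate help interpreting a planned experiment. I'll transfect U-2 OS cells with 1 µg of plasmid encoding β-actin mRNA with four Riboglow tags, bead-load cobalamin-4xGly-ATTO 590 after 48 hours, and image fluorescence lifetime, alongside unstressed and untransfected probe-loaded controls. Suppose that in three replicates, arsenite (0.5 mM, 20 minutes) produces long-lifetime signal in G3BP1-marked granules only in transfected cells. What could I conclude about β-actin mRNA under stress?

I first want to know whether a long lifetime really means tagged RNA. Cobalamin quenches ATTO 590, and binding to the aptamer relieves that quenching. A crowded granule might trap free probe or restrict its motion, but accumulation alone would raise brightness without lengthening lifetime. An environmental effect large enough to mimic binding should also appear in the granules of arsenite-treated, untransfected cells. It doesn't, so I can set that aside.

Next I wonder whether transfection or bead loading caused the granules, since either can stress cells. To explain the result, they would have to produce similar granules without arsenite, and the unstressed controls test exactly that. Twenty minutes at 0.5 mM is also a reasonable exposure for early granules in U-2 OS cells.

Then I consider how well the reporter represents the native message. It is tagged and probably overexpressed, and it may lack the native untranslated regions. Those differences could alter the fraction recruited. To make the qualitative finding misleading, though, they would have to send the RNA somewhere it otherwise never goes. That seems unlikely, because arsenite inhibits translation initiation, ribosomes run off, and a portion of most mRNA species enters granules. A visible focus can still represent only a small minority of the transcripts, and lifetime does not count them.

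I would conclude that some tagged β-actin mRNA localises to G3BP1-positive stress granules within 20 minutes of arsenite treatment, consistent with the general recruitment of untranslated mRNA. The result does not imply that most β-actin mRNA moves there or that it is recruited preferentially. If I wanted the endogenous fraction, I would measure it by single-molecule FISH in untransfected cells, but the reporter's localisation stands on the controls described.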